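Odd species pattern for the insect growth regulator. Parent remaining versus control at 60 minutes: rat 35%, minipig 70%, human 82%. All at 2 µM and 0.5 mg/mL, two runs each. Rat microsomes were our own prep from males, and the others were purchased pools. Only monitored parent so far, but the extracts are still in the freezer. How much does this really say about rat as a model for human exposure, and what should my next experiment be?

That depends on whether each preparation had its own no-NADPH control. Non-metabolic loss of hydrophobic compounds can differ between preparations, even in glass at matched protein, so a shared control could create this pattern. Without matched controls, report only parent recovered, with metabolism undetermined.

With them, it suggests male rats could underpredict human exposure to parent, but says little about metabolites or exposure in vivo. Assuming first-order loss, intrinsic clearances would be about 35, 12 and 7 µL/min/mg for rat, minipig and human, although 18% loss makes the human figure rough. Male-predominant CYP2C11 and CYP3A2, or simply a more active prep, could explain the gap.

Profile those frozen extracts first, ideally by high-resolution LC-MS against the controls, to see whether products roughly account for the loss and rat makes every human metabolite. If so, rat remains defensible despite the faster turnover.

Then compare purchased male and female rat pools with your prep, minipig and human, sampling from 0 to 60 minutes with testosterone as an activity control. Give each its own no-NADPH tubes to catch hydrolysis and adsorption, and move to hepatocytes for conjugation or if human turnover stays low.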